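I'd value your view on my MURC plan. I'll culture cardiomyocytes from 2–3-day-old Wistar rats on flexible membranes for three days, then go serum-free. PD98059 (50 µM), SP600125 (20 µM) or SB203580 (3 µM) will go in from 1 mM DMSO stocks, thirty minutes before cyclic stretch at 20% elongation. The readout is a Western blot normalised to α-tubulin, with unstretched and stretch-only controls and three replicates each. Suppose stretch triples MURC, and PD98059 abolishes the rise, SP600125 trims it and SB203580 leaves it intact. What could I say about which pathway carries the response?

Let me work out what enters the wells with each inhibitor. From 1 mM stocks, 50 µM PD98059 brings 5% DMSO, 20 µM SP600125 brings 2%, and 3 µM SB203580 brings 0.3%. Your stretch-only control has none. The solvent therefore ranks exactly as the effects do: abolished, trimmed and intact.

Is that enough to matter? At 0.1% I would hardly worry, but 5% is roughly 0.7 M. That imposes an osmotic shock, perturbs membranes, depresses contraction and can injure serum-starved cardiomyocytes. Even 2% can alter signalling and expression. Stressed cells may also loosen from a membrane cycling at 20% elongation and stop experiencing the stretch. Normalising to α-tubulin corrects loading, but none of those effects.

I also note that SP600125 inhibits several kinases besides JNK at this dose, so a partial reduction would be weak evidence for JNK even with the solvent fixed.

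As planned, you could say that stretch raises MURC and that p38α/β is probably dispensable, provided SB203580 inhibited its target. You could not assign the response to MEK–ERK or JNK, because DMSO alone could produce the whole pattern. I would make stocks of about 50 mM PD98059, 20 mM SP600125 and 3 mM SB203580, giving 0.1% DMSO, and add the same to stretched and unstretched controls. If PD98059 still abolishes the rise while suppressing phospho-ERK in viable, attached cells, MEK–ERK becomes the supported reading.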